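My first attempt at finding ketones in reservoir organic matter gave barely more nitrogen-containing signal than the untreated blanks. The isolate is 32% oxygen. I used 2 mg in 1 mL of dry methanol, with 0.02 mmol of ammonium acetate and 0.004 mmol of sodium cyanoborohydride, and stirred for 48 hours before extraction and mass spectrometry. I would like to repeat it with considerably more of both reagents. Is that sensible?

Yes, increase both reagents, to 0.4 mmol of ammonium acetate and 0.08 mmol of cyanoborohydride. Your portion contains 2 × 0.32 / 16 = 0.04 mmol of oxygen, so these amounts give the normal starting dose of 10/2 equivalents.

Weak labeling can signal an overdose when reagent levels are far above that starting point, around 50/10. You used just 0.5/0.1, a twentieth of the normal amount, so the ordinary explanation of too little reagent fits.

Add the acetate under argon, wait 30 minutes, add the cyanoborohydride, and stir for 48 hours at room temperature. Include the routine flanking doses and replicate reagent-free controls. Evaporate and redissolve at pH 2 in a fume hood, since hydrogen cyanide may be released, then extract and measure as before.

Look for products 1.0316 Da heavier per ketone whose intensity relative to the precursor clearly exceeds that in the controls. Some ketones will remain unreacted, and any aldehydes will also respond, so report an approximate minimum with that qualification.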